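When you test in yeast whether a plant accessory protein helps a ketoacyl-CoA synthase (KCS) make longer fatty acids, the expression regime can decide the answer. In diploid INVSc1, maize ZmKCS5 or ZmKCS6 paired with GL2 or GL2-LIKE roughly doubles very long chain fatty acids under the GAL1 promoter (galactose, 48 hours), but stops at the host's own 28:0 limit. Under the constitutive GPD promoter (glucose, 72 hours), the same pairs make 30:0. Relying on that GAL1 protocol alone, you would wrongly conclude that these proteins only increase amounts.

The promoter is a possible explanation, but so are the sugar and the extra day of growth. Adopting the whole GPD regime works whichever is responsible.

Expect these pairs to make 30:0 under GPD in both INVSc1 and diploid BY4743. That still falls short of maize's 34 carbons, so a yeast ceiling does not define the plant's limit.

Start with a wild-type diploid whose native elongase is intact. Even under GPD, these pairs give no extension in haploids lacking ELO3, or lacking both ELO2 and ELO3 and rescued by ZmKCS15. The plant proteins may need yeast elongase partners or a diploid host, or may simply lack substrate, since deleting ELO3 removes the 26:0 and 28:0 precursors.

In wild-type INVSc1, GAL1 remains adequate for asking whether GL2 or GL2-LIKE changes these synthases' output at all. It also suffices for demonstrating extension whenever it already gives a longer product absent from every control.

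Whether the regime matters for other species' proteins is not established. If you already have GAL1 strains showing no extension, harvest them and their controls at both 48 and 72 hours. If only the pair makes a longer product, keep GAL1 with the harvest time that reveals it. Otherwise, try the GPD regime in the same intact host before reporting a ceiling.

In any regime, include empty-vector and both single-gene controls, confirm that a trace of spiked 30:0 standard is detectable, and score amount and chain length separately. One workable design uses a CER6-like KCS, with confirmation in a second diploid.

For a new test of chain extension with these or similar pairs, express both genes from GPD on high-copy plasmids in a wild-type diploid, and grow the cultures in selective glucose medium at 30°C for 72 hours.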